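A fluorescent protein that binds its partner looks like proof of successful labelling. Yet if the intended cysteine is locked in a dimer, a maleimide dye left long enough attaches to amino groups. Forcing the reaction improves the signal while producing a different molecule from the one required.

Extra bands after PCR can similarly look like newly discovered splice forms. They may simply be long and short products annealed into slow, looped hybrids late in amplification. No side reaction of a dye's kind is involved, but in both examples the preparation makes something new that is then misread.

Try this exercise.

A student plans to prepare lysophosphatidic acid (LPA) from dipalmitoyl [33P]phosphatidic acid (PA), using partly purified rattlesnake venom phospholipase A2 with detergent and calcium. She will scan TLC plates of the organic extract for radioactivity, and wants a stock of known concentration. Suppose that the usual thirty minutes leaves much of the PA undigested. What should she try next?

The solution starts with what else an active preparation might do. Driving one reaction to completion also gives slower ones their opportunity. An overnight digest would resemble the forced labelling, and finished LPA, like finished PCR strands, would remain available for conversion. Here, though, no extra band need warn her. Removing phosphate would make a lipid invisible, so the scan could improve while the yield fell.

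Commercial bee venom phospholipase A2 can convert LPA to monoglyceride, probably through a phosphatase carried with it. Thus one radioactive spot without PA demonstrates neither quantitative yield nor purity. Whether her rattlesnake preparation does the same needs testing.

She should try longer times in a pilot with a no-enzyme control, including glycerol-labelled PA so that dephosphorylated lipids stay visible. A plate developed in hexane/diethyl ether/acetic acid, 60:40:1, with monoglyceride and diglyceride standards should reveal them. If they accumulate, she should stop early, separate LPA from leftover PA by preparative TLC, and quantify what she recovers.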